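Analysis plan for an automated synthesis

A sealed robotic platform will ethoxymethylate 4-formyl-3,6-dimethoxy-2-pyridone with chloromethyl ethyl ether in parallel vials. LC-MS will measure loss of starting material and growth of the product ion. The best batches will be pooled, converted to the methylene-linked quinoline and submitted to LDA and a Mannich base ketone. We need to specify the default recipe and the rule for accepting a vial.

Acceptance will rest on O-ether content, since the N-isomer has the same mass and its derivative fails in the ketone addition. Conventional silver carbonate in benzene produces only that unwanted isomer, however good the conversion looks.

Vials will therefore contain 0.3 M pyridone in DMF, 2 equivalents of diisopropylethylamine and 3 of the chloride (a volatile carcinogen), without silver, for 3 hours at room temperature. This favours oxygen roughly fourfold. We will assign the LC peaks using HSQC of separated samples, identifying the O-ether by its methylene carbon near 91 ppm. Only purified O-ether will be pooled.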